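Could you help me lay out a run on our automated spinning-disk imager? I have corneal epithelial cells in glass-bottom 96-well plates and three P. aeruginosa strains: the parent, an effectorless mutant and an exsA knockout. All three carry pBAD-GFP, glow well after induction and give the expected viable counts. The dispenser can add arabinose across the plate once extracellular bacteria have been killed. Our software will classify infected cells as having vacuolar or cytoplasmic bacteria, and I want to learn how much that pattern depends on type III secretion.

Relabel two of your strains before programming the dispenser. Inducing pBAD-GFP can lower effector secretion and cytoplasmic spread, whereas the exsA knockout remains vacuolar anyway. Your software could classify every cell correctly and still report too small a strain difference. Good fluorescence and viable counts do not exclude this, and neither would unchanged host death.

**Prepare the strains.** In the parent and the effectorless mutant, replace pBAD-GFP with a type III secretion system (T3SS) promoter GFP reporter. Both can activate it without inducer. The knockout cannot, so it keeps pBAD-GFP.

**Run a test plate.** Compare the parent under the two labels, dividing cells with cytoplasmic spread by all live invaded cells. Alongside it, grow four parent cultures, covering plasmid present or absent and arabinose present or absent. Add 2 mM EGTA to trigger secretion, precipitate the supernatant proteins and load a gel according to culture density. Plate-wide induction is acceptable only if secretion and spread both hold up.

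**Program the main plate.** Add 10 bacteria per cell. Three hours later, exchange into medium with propidium iodide and 200 µg/mL amikacin. Between 3.5 and 3.75 hours, dispense 20 µL of 10% L-arabinose into 180 µL in the knockout wells alone, giving 1%. Acquire every hour from hour 4 through hour 20.

**Set up the classifier.** Keep only invaded, propidium iodide-negative cells. Classify by location, since intensities from different promoters are not comparable.

**Account for unseen bacteria.** Cytoplasmic bacteria are consistently reporter-positive, but T3SS-off bacteria are dark, so vacuolar counts will run low. Mark the reporter results as describing T3SS-expressing bacteria. For a complete distribution, fix parallel wells for inside/outside antibody staining.

Do not apply a borrowed correction factor or assume a smaller arabinose dose is safe. This unexplained effect is known from just one background and construct, so measure it on your test plate. Strong GFP expression may also influence the knockout.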